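Functions that rest on the same structure are hard to disable separately. A mutation used to break up pairs of the kinase BRAF also weakens its binding to some inhibitors, probably because the two sites change shape together. Anyone who overlooks this credits the entire lost drug response to pairing. The safeguard is to measure whatever was supposed to stay normal. Users ordering transgenic flies may bring us a job like this one.

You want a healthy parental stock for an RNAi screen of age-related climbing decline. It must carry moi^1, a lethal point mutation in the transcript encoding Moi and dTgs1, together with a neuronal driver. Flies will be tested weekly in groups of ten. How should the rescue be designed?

One RNA supports two proteins here, so a lesion attributed to either might compromise both. Read Moi for BRAF pairing, and dTgs1 for the drug binding presumed intact. Replacing only Moi gives living flies with impaired larval movement and some unexpanded wings. If they also climb badly, your screen could miss real hits.

The allele costs about half of the dTgs1 protein, although the mechanism remains open. We therefore advise a tubulin-driven genomic fragment with both reading frames functional and in their native order. Confirm dTgs1 recovery on replicate larval blots, and record wing defects in all new adults before selecting climbers. Restoration of adult climbing hasn't been established, so test the stock against background-matched wild type at your screening ages.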